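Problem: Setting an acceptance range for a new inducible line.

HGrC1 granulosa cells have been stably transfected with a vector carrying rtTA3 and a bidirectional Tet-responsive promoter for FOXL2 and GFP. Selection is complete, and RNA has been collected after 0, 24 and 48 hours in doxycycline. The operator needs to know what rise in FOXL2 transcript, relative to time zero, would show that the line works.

Expect a ratio near one, with abundant transcript throughout. Requiring the customary 10-100-fold rise could make you discard a line that expresses well. HGrC1 was immortalized with a Tet-Off system and retains tTA, which drives your promoter without doxycycline. Adding the drug exchanges tTA for rtTA3. Continuous expression has been reported in this host, but the flat response is inferred, so verify it.

Calculate ΔCt as transgene Ct minus reference Ct, then fold induction as 2^(untreated ΔCt − treated ΔCt). Examine baseline ΔCt and GFP before normalizing.

- If the ratio is near one and transcript is plentiful, the promoter was probably already on.
- If the ratio is near one and transcript is scarce, investigate delivery or activation.

To confirm the cause, give parental cells a Tet-responsive reporter lacking rtTA and look for strong signal that doxycycline suppresses. Tetracycline-free serum is no remedy, since it leaves tTA fully active.

For sustained expression, compare several clones with identically selected GFP-only controls. For timed onset, use a cumate switch or a tTA-free host.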